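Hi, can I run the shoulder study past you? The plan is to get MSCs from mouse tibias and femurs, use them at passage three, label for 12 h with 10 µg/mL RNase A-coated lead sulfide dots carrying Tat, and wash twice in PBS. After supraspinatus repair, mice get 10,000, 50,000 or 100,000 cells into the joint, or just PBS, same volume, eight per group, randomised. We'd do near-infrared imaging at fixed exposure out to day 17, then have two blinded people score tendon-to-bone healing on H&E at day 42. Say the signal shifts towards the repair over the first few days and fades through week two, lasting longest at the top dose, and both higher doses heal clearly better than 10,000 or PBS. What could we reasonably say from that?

Let's start with what the camera sees, which is lead sulfide dots wherever they happen to be. Dots released by dying MSCs could enter macrophages, and those also gather at a repair. For that to explain the early shift, much of the label would have to change hands within days. Tat promotes uptake and we have washed the cells, so the starting signal should mostly be in MSCs, but transfer becomes more plausible with time. We can follow where the delivered material goes more confidently than we can say that it remains in living donor cells.

Next, the top dose starts with about ten times the label of the bottom dose. At fixed exposure, it would remain visible for a little over three extra half-lives even with identical exponential clearance. That is enough to explain its longer signal, so we would compare curves normalised to each animal's starting intensity before suggesting better retention per cell.

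Could the label itself account for the healing? Lead and RNase A both rise with cell number, and PBS controls for neither. However, only the cell-associated amount is injected, and we would expect any effect to be harmful. It is an unlikely source of clearly better repair. The randomised histology comparison also holds regardless of which cells contain the dots later on.

So we can reasonably say that 50,000 and 100,000 labelled MSCs improve histological tendon-to-bone healing at day 42 compared with 10,000 or PBS, making 50,000 the lowest tested dose with clear benefit. We have not shown that the two higher doses are equivalent or that the repair is mechanically stronger. The label concentrates near the repair and fades during week two, consistent with transient local accumulation of the graft. To claim active homing or a survival time, we would need an independent donor marker or a viability reporter such as luciferase, and to claim strength, we would need load-to-failure testing.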